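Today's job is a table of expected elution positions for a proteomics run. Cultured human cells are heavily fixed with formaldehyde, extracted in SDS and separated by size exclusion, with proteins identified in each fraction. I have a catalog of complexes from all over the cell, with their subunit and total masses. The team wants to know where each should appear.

Copying over the total masses would assume that every complex gets stitched together well enough to withstand SDS. That is reasonable for many cytosolic and membrane assemblies, but it can fail in or facing the mitochondrial matrix, even at 6% for 30 minutes.

My table therefore needs columns for location and for evidence of crosslinking there. I will enter late, monomer-sized elution for the small mitoribosomal subunit and most of Complex I, and mark other matrix entries as uncertain. MICOS can stay early, since the trouble does not extend to everything mitochondrial.

To fill the evidence column, I will request a fixation titration blotted for one known complex per compartment. Tubulin and GAPDH cover just the cytosol. Once profiles arrive, I will divide apparent mass by subunit mass. Values around one across a complex, together with an intact peak in a native run, would point to inadequate linking, and I would rely on the native result.

Little evidence supports generalizing across the matrix, so those entries stay provisional until that comparison is done.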